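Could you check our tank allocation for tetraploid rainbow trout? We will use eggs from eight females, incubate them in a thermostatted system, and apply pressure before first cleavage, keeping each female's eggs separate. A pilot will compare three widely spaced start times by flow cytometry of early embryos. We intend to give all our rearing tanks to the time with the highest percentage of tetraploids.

Egg quality would be most people's concern, but separate families will let you see that. My concern is that you commit everything on a measure of conversion before measuring harm. The stage at which a cell is most readily altered need not be the one at which it best survives the treatment. Your cytometry could thus fill the tanks with tetraploids that fail as fry.

That is only a suspicion for trout under pressure. In heat-shocked zebrafish, however, health depends on the stage treated and cannot be inferred from doubling. The best moment is an unexplained two-minute gap between pronuclear fusion and prophase, about 18 minutes at 28 °C, which both established times miss.

Those minutes won't transfer to trout. Stain a timed series of untreated eggs to find fusion and prophase, then add closely spaced shocks spanning those stages to your three times, within each family. Rear small lots to swim-up, confirm ploidy, and allocate tanks by normal tetraploid fry per treated egg.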